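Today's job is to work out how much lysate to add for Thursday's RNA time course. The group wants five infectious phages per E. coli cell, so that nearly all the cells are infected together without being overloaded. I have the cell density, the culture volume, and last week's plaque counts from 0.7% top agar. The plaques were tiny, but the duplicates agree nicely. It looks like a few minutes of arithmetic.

The volume is 5 × total cells ÷ titer, so everything rests on that titer. A 0.7% overlay can undercount severalfold, which would make me overdose by the same factor. Agarose is no remedy, since at low percentages it can halve plaque width and reduce counts relative to agar.

The effect may differ for our phage, so I will plate one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions. If counts have leveled off by 0.3%, I will use that titer. Otherwise I will use the 0.2% value and flag it as possibly still low.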